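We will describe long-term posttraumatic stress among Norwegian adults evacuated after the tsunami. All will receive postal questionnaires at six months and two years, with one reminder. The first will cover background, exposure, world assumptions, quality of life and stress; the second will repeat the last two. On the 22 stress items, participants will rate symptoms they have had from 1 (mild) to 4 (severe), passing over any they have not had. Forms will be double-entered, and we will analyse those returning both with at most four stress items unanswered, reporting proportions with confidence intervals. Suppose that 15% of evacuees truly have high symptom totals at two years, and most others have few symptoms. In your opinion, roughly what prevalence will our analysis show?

On this scale, a blank means either an absent symptom or a missed question. Allowing at most four blanks therefore retains only people reporting at least 18 of the 22 symptoms, and discards nearly everyone who is well.

Your analysis will show a prevalence far above 15%, probably a large majority and possibly near 100%, depending on the cutoff. Ordinary dropout between mailings might shift the estimate by some percentage points, but this rule selects directly on the outcome. Double entry and confidence intervals cannot repair that.

Before mailing, add a "0, not at all" option and request an answer to every item, so that the limit applies only to real omissions.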